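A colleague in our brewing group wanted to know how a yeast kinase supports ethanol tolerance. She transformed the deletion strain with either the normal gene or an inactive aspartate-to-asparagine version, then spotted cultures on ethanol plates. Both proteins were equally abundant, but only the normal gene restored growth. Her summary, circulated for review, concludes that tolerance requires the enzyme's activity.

Repeat the spotting with at least two inactive substitutions at matched abundance, and titrate each protein's ATP binding. One failure could reflect altered conformation. In PKCα, primed D463N binds ATP upwards of a thousandfold more weakly than normal and behaves abnormally, while inactive D463H resembles or exceeds wild type.

Any rescue would show that tolerance is possible without catalysis, though overshoot could indicate a bypass. Uniform failure supports her conclusion if one mutant retains normal regulation. Reports from different laboratories conflict, so verify regulation in yeast without assuming histidine is best.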